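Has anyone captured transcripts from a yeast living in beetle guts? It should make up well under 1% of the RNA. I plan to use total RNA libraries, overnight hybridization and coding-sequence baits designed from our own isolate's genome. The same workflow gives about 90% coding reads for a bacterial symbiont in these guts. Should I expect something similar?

Best answer: Bait mismatch is what most people would ask about, but using your own isolate settles that. I'd hesitate over carrying a performance figure from bacteria to a eukaryote. With so rare a target, a small change in how much background survives enrichment makes a large change in useful output.

Your main background is rRNA, so you could end up short of counts and blind to weak yeast genes. For nematodes in insects, coding baits don't always replace poly(A) selection: around 20-30% of target-mapped reads may be countable without it, and about half with it. The mechanism is unknown and labs report mixed outcomes, so for yeast this is only a suspicion.

To settle it, split your least colonised sample and capture it with and without poly(A) selection, provisionally assuming coding fractions of 0.45 and 0.2. Map to beetle, yeast and bacterium together without discarding multimappers. If rRNA dominates the unselected version, use poly(A) libraries for the yeast and keep total RNA for the bacterium.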